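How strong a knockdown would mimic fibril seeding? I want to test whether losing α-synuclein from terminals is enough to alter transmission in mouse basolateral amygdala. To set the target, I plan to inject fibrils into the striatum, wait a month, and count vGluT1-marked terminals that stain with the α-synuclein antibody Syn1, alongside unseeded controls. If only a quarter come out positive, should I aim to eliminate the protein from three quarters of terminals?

No, that could make your knockdown far harsher than the condition you want to copy. In seeded mouse amygdala at one month, Syn1 does mark only about a quarter of vGluT1 terminals, but the antibody Syn9027 marks about three quarters. Average brightness is down by only around a third with each. It is still an open question whether Syn1 misses protein that is present or moderate loss simply crosses its cutoff.

Before fixing a target, stain neighbouring sections with the two antibodies in one batch, with negative controls. Pick terminals by vGluT1 alone, check their density, and measure background-corrected intensity. Using per-animal averages, calculate 100 × (1 − seeded mean / unseeded mean) for each antibody, plus the positive fraction at a cutoff held constant between groups.

Then express every terminal relative to its antibody's unseeded mean and try several common cutoffs above background. If the counts converge, scoring produced the gap, and intensity is your guide. If they stay apart, carry both forward.

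Report both measures for both antibodies, and design a graded knockdown that spans the intensity loss you measure.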